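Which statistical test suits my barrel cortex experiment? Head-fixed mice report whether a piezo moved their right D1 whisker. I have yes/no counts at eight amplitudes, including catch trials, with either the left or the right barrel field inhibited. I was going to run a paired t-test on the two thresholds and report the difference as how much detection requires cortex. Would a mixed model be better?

Either test could make a change in answering habits look like a large sensory deficit. Inhibiting the left side can make your mice say "no" more, and inhibiting the right can make them say "yes" more, which widens the gap from both ends. Your catch trials may already hint at this.

Collect sessions that interleave left, right and simultaneous two-sided inhibition with laser-off and off-brain light trials. Use all amplitudes in each, hold light per site constant, and verify suppression electrophysiologically.

Then fit logit P(yes) = b0 + b1 × amplitude by condition, with laser-off as the reference. If the bias term b0 and false alarms fall with left inhibition, rise with right inhibition and return to baseline with both, report the two-sided decrease in slope b1 as the sensory contribution. Expect something modest. Modelling your current data is no substitute, because a slope loss may only show up bilaterally.

Not every lab sees this, and it may fail for active whisking or fine discrimination, so confirm that the shifts really cancel.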